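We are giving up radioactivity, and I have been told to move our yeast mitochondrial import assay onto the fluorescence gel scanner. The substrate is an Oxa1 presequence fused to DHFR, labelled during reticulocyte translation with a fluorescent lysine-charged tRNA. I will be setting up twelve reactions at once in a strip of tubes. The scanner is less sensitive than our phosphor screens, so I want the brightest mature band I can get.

Changing the label does not change what delivers this precursor. The Oxa1 presequence recruits TOMM34 from the lysate, which limits aggregation and promotes uptake. An ammonium sulfate cleanup followed by 8 M urea appeals to me because it would concentrate the protein and unfold DHFR. Yet it would probably discard that assistance and could leave me with a dimmer band.

Instead, I will prewarm the mitochondria in the strip with 2 mM ATP and 2 mM NADH, then deliver untouched lysate last and mix straight away. Diluting it for easier multichannel pipetting invites aggregation. If I cannot avoid that, I will include purified TOMM34 at 3 mg/ml, as serum albumin is no substitute. For more brightness, I will titrate lysate and mitochondria up to the plateau.

I do not know whether the dye alters this behaviour, so my first scan will compare equal shares of one translation, native and denatured. Both get proteinase K and a lane without membrane potential. The stronger potential-dependent mature band will decide which preparation I keep.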